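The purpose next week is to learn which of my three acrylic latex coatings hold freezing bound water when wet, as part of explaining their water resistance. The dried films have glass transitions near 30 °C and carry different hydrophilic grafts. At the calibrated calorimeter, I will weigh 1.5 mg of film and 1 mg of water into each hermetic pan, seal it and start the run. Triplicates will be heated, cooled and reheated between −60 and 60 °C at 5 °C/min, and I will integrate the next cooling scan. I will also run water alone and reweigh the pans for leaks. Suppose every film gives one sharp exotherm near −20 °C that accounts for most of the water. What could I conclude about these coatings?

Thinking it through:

The water starts outside the film, so what freezes depends on how much moves inside before the measured scan. Some could escape or evaporate, but reweighing will catch leaks, and a few tens of microliters of headspace hold only about 5 micrograms of vapor at 60 °C. Neither should mislead us.

Entry into the polymer is less assured. At 5 °C/min, each passage between 30 and 60 °C takes six minutes, so the films get about 24 minutes above their dry glass transition. Plasticization will extend that somewhat, and individual water molecules can cross a thin film in that time. However, the first water absorbed tends to associate with polar groups and never freezes. Freezing bound water needs larger clusters, which require the matrix to swell around the grafts, and that can take hours or days. We risk scanning a barely hydrated film beside a droplet.

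A clean milligram droplet readily supercools to around −20 °C and then freezes abruptly, giving just the exotherm described. Our water-only pans will probably look similar, with some scatter because nucleation is random. That ice can also seed connected water in the film or draw water out of it, so even a hydrated coating could lose its separate peak.

Could a bound fraction simply be too small to see? At 1% of film mass, it would be 15 micrograms and release roughly 4 millijoules, which should be detectable unless very broad. Sensitivity is therefore a lesser concern.

We could conclude only that most of the water froze as free water, and I am fairly confident of that reading. It would neither show that the coatings lack freezing bound water when wet nor rank their water resistance. Let us start soaking the films now until their masses level off, then blot them just before weighing and sealing. A separate, colder exotherm, or its absence, would then tell us about water the coatings had actually absorbed.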